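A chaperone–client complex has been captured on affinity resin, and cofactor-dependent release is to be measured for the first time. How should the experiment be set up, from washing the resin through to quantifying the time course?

Measure the fraction of client entering the supernatant over time, with and without cofactor, using one batch of resin split into matched reactions. The conditions below are starting points for an ATP-dependent chaperone.

- Wash three or four times, quickly and cold, with at least ten bed volumes of 25 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.02% Tween-20. Omit ATP, and wash out any stabiliser, such as molybdate for Hsp90. Keep the last wash to check for leakage.
- Split into buffer alone, ATP alone, cofactor alone and cofactor plus ATP, matching the storage buffer throughout. Include resin from a mock capture, and add a nonhydrolysable analogue or inactive cofactor once release is established.
- Allow about 10 µl of resin in 50 µl per time point. Save a starting sample, warm briefly to 30 °C, and start with 2 mM ATP and 1 to 5 µM cofactor, mixing gently.
- At 0, 2, 5, 10, 20 and 40 minutes, withdraw well-mixed slurry with a wide-bore tip, which keeps the ratio of resin to liquid constant. Separate immediately with a magnet or spin filter, add SDS sample buffer to the supernatant, and elute the resin in an equal final volume.
- Run equivalent amounts of both fractions on a fluorescent western blot, alongside an input dilution series to confirm linearity. Probe for the chaperone too, since its appearance in the supernatant suggests that intact complex is leaching.

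Calculate release as supernatant client divided by supernatant plus bound client, checking that the total stays roughly constant. Fit a single exponential if the data support it, and compare rates and plateaus across three independent preparations.

If release is complete by the first point, lower the temperature or cofactor concentration. If ATP alone is that fast and your cofactor acts by speeding ADP release, as Hsp70 exchange factors do, washing may have emptied the nucleotide pocket and let ATP bypass that step. Check whether preloading the washed resin with Mg-ADP, then using less ATP, restores cofactor dependence. If little client appears, it may be rebinding or aggregating, so try a larger volume or a trap such as excess untagged chaperone, bearing in mind that it may also compete for cofactor.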